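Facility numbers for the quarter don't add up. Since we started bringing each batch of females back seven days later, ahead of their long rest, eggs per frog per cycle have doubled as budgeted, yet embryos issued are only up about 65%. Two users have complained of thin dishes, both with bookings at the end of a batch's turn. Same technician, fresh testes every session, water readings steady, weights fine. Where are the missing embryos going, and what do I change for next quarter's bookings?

Most likely the day-seven eggs are fertilising less well. The ovary holds enough oocytes for another full clutch, but the proportion cleaving can fall to about two-thirds of the first. That fits your 65% gain and both complaints coming at the end of a turn.

The drop is less certain than the egg yield, so split the records by first and second ovulation, then score cleavage and next-day survival on 100 eggs per female, using the same testis on the same day for rested and day-seven frogs. Poorer day-seven cleavage or survival would confirm it. If they match, look for surplus embryos going unissued or, less likely, smaller second clutches.

Next quarter, budget 1.65 times the old output and give large or critical bookings first ovulations. For day-seven bookings, fertilise half again as many eggs and dishes, adding females if you already use every egg. Score cleavage early so you can top up. Repeatedly poor second layers can go straight to rest.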